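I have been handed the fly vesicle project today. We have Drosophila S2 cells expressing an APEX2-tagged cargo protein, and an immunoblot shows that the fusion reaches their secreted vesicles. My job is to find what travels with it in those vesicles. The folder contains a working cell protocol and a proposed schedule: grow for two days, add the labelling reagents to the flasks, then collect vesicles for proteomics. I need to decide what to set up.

These data arise when APEX2 makes radicals that attach biotin to nearby proteins, so I need the reaction to work inside the released vesicles. The proposed schedule could give me well-labelled cells and blank vesicles despite good packaging. Dilution is the suspected reason, and concentrating afterwards cannot supply tags that were never attached.

I will therefore pellet first and label second. I'll collect untreated medium, clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes, concentrate it tenfold by ultrafiltration and precipitate with polymer. The intact pellet gets 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Without dislodging it, I'll wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse in RIPA with quenchers.

Support for this order is qualitative and comes from mammalian cells, so I need to check it in ours. Before booking proteomics, I want a streptavidin smear clearly stronger than that from a matching pellet given no peroxide.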